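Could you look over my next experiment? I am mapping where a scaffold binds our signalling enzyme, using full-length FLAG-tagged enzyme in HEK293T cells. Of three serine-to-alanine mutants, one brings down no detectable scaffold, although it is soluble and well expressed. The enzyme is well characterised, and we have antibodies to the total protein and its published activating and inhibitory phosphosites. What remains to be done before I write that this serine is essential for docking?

Writing that now could give a docking role to a serine the scaffold never touches. Your substitution may lead cells to phosphorylate the enzyme's inhibitory site more heavily, and a switched-off enzyme can be perfectly soluble.

Confirm that site's position in your isoform and mutate it to alanine, both alone and in each of your three mutants. With your existing plasmids, that makes eight constructs. Precipitate them side by side and probe for FLAG, scaffold and the inhibitory phosphosite. The new constructs should give no signal with that last antibody. Express both other signals per unit of FLAG, then judge your original mutants against wild type and the doubles against the inhibitory-site mutant.

The decisive lane is the double carrying your suspect serine. If scaffold returns there, the serine is dispensable, and extra phosphorylation in the single mutant points to regulation as the cause. An incomplete return leaves both roles open. If scaffold stays absent, check folding before proposing a contact. Probe a second partner as well to learn whether the defect is selective.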